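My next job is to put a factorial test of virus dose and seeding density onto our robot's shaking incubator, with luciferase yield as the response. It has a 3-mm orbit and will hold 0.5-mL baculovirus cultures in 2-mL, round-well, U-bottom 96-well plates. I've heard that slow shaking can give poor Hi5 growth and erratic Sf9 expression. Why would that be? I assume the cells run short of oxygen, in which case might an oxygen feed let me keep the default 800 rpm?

The risk is real, and it applies on the robot, since the wells and orbit are the same as on a standalone shaker. What I can say firmly is that Hi5 and infected, swollen Sf9 can settle below 1,200 rpm. That is a likely explanation for the bad cultures, though limited oxygen or mixing may contribute. My oxygen theory is therefore too narrow to build on, and extra gas wouldn't lift cells off the bottom.

Size would explain why healthy Sf9 can look fine. If infection adds a quarter to the diameter without changing the cell's density, sinking speed goes up by 1.25², or about 1.6 times. A dry run with uninfected Sf9 thus couldn't clear the default. I would need two or three days with Hi5 and infected Sf9 at both speeds, comparing upper-liquid counts at stopping and after resuspension, along with growth, viability and yield.

I don't need to pin down the mechanism to proceed, because 1,200 rpm works for both lines at this volume. I'll override the default with 1,200 rpm in every incubation step, including those after virus addition.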